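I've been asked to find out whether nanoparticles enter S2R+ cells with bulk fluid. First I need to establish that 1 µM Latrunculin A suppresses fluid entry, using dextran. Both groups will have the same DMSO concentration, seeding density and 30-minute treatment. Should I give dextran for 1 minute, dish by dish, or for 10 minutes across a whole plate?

Solvent effects come to mind first, but the DMSO is matched. What bothers me is using the quantity retained as a measure of the quantity admitted. An inhibitor that also closes the way out will disguise its own effect on the way in. I remember that blocking nucleoside transporters more thoroughly can actually raise the uridine found in control cells, perhaps because it can no longer escape.

On the plate, my vehicle cells would be discarding dextran while the treated ones held on to theirs. I could decide that the drug doesn't work and abandon a useful tool.

The exit is quick in S2R+ cells, about 40% of a load in 5 minutes, and Latrunculin A does inhibit it. That masks an entry reduction of more than half. So I'll go dish by dish, with 1–2 mg/mL dextran for 1 minute. I won't interpret any null until I've also loaded untreated cells for 2 hours, washed them, and closely sampled the first 5 minutes of efflux in drug and vehicle.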